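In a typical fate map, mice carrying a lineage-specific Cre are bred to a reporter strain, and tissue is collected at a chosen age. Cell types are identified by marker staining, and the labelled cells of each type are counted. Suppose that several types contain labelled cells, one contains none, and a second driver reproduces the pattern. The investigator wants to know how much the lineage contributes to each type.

To be counted, a cell must have a history of Cre expression, have recombined its reporter, still express it, and be detected. Taking each probability as conditional on the preceding events gives:

Labelled fraction = f × r × e × d.

Here f is the desired lineage fraction, while r, e and d describe recombination, expression and detection. A zero can come from any factor. Swapping drivers leaves e and d untouched, so agreement cannot establish that f is zero. Thus CAG-CAT-EGFP can label surrounding cells but no postnatal olfactory receptor neurons under both Wnt1-Cre and P0-Cre, even though P0-Cre labels some through ROSA26-lacZ. Experience elsewhere is mixed, so measure the factors in your own tissue.

First, repeat the cross with a reporter differing in locus and promoter. Next, use germline Cre to set f and r to one. The labelled fraction of each cell type at the study age then estimates e × d. Finally, use a Cre active throughout the relevant cells at your driver's stage to estimate r × e × d. Accept a negative only when both estimates approach one.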